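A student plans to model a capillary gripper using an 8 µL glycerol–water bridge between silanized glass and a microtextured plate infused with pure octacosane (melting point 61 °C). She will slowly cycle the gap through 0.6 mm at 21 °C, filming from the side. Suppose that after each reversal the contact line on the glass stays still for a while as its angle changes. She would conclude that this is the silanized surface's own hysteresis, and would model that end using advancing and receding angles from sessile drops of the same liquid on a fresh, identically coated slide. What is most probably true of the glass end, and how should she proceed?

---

The first thing to settle is whether anything from the infused plate can reach the glass. With a liquid lubricant, oil can creep over the bridge surface and collect at the opposite contact line, so that end no longer behaves like a fresh slide. Here, though, the infusion is pure octacosane, 40 degrees below its melting point. It cannot flow into a wetting ridge or cloak, and its vapour pressure and solubility in glycerol and water are negligible. Purity also makes a liquid fraction seeping out unlikely. Flakes could transfer if the plates rubbed together, but slow motion of a liquid bridge should shed very little.

The liquid itself can exchange water with the air, changing its volume and composition. That would appear mainly as drift across cycles, and would not readily explain a pause tied to every reversal. Viscous effects on the angle should be small with slow cycling. Gravity may make the two ends somewhat different at 8 µL, but it changes the bridge's shape without changing the local angles at which the glass contact line starts moving.

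Could pinning on the textured plate be responsible? It can affect how the bridge deforms and how long the pause lasts. However, a contact line on glass with no hysteresis would still slide at a constant angle, whatever the other end did. Staying still while its own angle changes points to pinning on the glass, and silanized surfaces commonly show that.

The glass end is therefore very probably displaying its own ordinary contact angle hysteresis. She should go ahead as planned, using the advancing and receding angles from the identically coated slide, holding the contact radius fixed while the angle lies between them, and letting the line move once either limit is reached.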